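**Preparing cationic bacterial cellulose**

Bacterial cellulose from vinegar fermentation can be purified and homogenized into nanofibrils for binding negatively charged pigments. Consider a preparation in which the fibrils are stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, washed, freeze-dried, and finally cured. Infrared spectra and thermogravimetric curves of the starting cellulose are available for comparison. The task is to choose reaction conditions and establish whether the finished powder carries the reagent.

Customary practice holds the silane at pH 4 and relies on curing to fix it, but an intervening wash can remove virtually all of it. Slow condensation in acid is the probable cause, and excess reagent does not compensate.

Instead, hydrolyze the silane for two hours at pH 8, allowing about 60 mmol per gram of dry cellulose. Add the fibrils to give roughly 2:1 water/methanol, restore pH 8 if necessary, and stir unheated for a full day. Follow with water washing, freeze-drying, and one to three hours at 110–150 °C.

Judge the outcome on ethanol-washed powder. Retained silane gives infrared bands near 2850 and 1467 cm⁻¹, extra mass losses near 230 and 470 °C, and a positive zeta potential. A lone decomposition step near 350 °C signals failure. These checks matter because transfer between cellulose sources is not established, although none of them proves covalent attachment.

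The price of retention is aggregation. Particles of roughly 10 µm may accompany the fibrils and should be sought by electron microscopy.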